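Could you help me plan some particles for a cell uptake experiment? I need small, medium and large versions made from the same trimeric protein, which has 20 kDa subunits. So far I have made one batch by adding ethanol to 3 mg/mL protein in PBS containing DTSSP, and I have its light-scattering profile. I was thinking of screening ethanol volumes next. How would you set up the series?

The usual plan varies ethanol and relies on plenty of crosslinker to keep particles small. Unfortunately, ethanol ratio may barely shift the size, while DTSSP present during assembly can increase it. Build your series around DTSSP timing and dose.

For the small version, add four volumes of ethanol to protein alone. Pellet at 15,000 × g for 15 minutes, sonicate into amine-free buffer, and then fix with 5 mM DTSSP for an hour at 4 °C. Quench with 30 mM Tris and wash. Check recovery, because you will need a minimal early dose if these cores redissolve.

For medium and large, stay at 4:1 and titrate DTSSP into the starting solution. At your concentration, each 1 mM gives 20/3, or about 6.7, molecules per subunit. Choose doses from replicate batches sized in the same buffer, and use electron microscopy to rule out clumps.

Your trimer may differ from the one tetramer behind this advice, so also run two flanking ethanol ratios before committing your stock.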